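When an instrument reports one object, how do you know what it has found? I ask because magnetic beads carrying RNA can gather into clumps in stirred water, probably tied together by the RNA. A sizing instrument then sees fewer, larger particles, although the amount of bead material hasn't changed.

Something similar can happen entirely within a computer. Researchers sort neurons' responses into clusters to learn how many features of a task the brain tracks, and the best-scoring answer tends to be too low. One probable reason is that clusters for related features run together. The mechanisms differ, but in each case a group passes for an individual.

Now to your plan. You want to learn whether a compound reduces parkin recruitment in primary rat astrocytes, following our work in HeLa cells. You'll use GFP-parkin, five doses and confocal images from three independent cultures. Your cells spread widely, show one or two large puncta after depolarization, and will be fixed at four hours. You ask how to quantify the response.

Think of each punctum as a bead clump made of mitochondria, with the software drawing one boundary around them as it might around overlapping neural clusters. Your compound could remove much of the parkin within that boundary and leave the count untouched. This happens in neuroblastoma cells with few large puncta. For your astrocytes it is my suspicion, but it could cost you a real inhibitor.

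Beads can be shaken apart with ultrasound, whereas your puncta must be measured whole. So leave our HeLa count behind, even if it separates your controls. For every cell, record total punctum area and mean punctum fluorescence relative to the remaining cytoplasm, and note how often cells have no puncta. Then try a submaximal stimulus alongside resting and fully stimulated wells. A readout fit to detect partial inhibition should give an intermediate value, so confirm that before adding the compound.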